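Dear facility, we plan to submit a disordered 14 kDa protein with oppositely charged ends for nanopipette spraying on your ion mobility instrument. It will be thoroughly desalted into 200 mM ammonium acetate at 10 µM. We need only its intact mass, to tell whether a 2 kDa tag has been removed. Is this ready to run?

Adducts obscuring the peaks would be the common concern, but your sample will be desalted into a volatile buffer.

That buffer is concentrated, though, and a medium in great excess can alter the property under study. The protease inhibitor PAI-1, for instance, looks resistant to copper in its high-salt holding buffer, possibly because salt stabilises it. In a chain like yours, ammonium acetate screens the attraction between the ends, giving more extended ions of higher charge. Anyone seeking compact conformers would need low ionic strength.

Your protein may well expand, but expansion cannot change its mass. Whichever charge states appear, they will deconvolute to the same value.

Please send it as planned, with the calculated tagged and untagged masses. We'll acquire a routine spectrum in your buffer, deconvolute the charge series, and report which form is present, or whether both are.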